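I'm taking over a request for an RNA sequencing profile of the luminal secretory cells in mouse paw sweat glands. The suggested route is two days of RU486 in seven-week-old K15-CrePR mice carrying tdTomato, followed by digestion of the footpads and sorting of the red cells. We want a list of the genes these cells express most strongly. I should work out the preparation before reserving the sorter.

That tube would hold myoepithelial cells too, since even two days of adult induction labels them. Treatment at postnatal days 5–9 reportedly spares them with LacZ, though labs get differing results. I'll try that timing with tdTomato and our dose, alongside separately caged vehicle controls. At day 22, I'll count red cells against K8 and p63 staining, requiring good luminal labeling and almost none in myoepithelial cells or controls. I'll give no further doses, and I'll reserve the sorter only if both groups pass again at harvest age.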